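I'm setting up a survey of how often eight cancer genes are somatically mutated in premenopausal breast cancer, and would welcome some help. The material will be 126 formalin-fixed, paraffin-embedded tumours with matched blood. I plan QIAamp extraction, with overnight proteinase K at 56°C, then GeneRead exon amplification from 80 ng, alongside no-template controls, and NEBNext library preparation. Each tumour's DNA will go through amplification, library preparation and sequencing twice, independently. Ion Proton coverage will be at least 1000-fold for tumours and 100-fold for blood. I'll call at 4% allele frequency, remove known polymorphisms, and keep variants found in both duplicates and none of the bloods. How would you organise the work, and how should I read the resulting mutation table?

The sequencer reads amplified molecules, so cytosine deaminated in fixed tissue looks just like a real C>T mutation. However, 80 ng holds roughly 24,000 genome copies. Even with only a few hundred amplifiable, a false 4% call needs around ten damaged at the same base, in both aliquots. A mutation-free tumour would give scattered, discordant calls and an essentially empty final list. Chance matches matter only in the poorest blocks.

Ion Proton homopolymer errors and mispriming can repeat between duplicates, but should also appear in blood. One blood at 100-fold could miss a weak artefact, whereas 126 together are unlikely to.

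I would mark tumour-rich areas, extract, check amplifiable DNA by qPCR, and run duplicates in separate batches, keeping pre-PCR work apart. Confirm tumour-blood pairing from polymorphisms before removing them, then apply your filters and inspect the reads behind indels and recurrent novel calls.

Read the table as real somatic mutations. For each gene, report the fraction of adequately covered tumours with a protein-altering variant, distinguishing likely drivers from uncertain changes. A blank means no small variant at 4% or above in the covered exons, leaving minor subclones and copy-number changes unassessed.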